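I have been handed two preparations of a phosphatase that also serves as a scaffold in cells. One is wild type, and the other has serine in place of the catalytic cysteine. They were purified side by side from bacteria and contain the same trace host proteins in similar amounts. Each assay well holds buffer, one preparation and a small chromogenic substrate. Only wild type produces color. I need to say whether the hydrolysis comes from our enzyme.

The usual approach is to compare wild type with one dead mutant, and its flaw in cellular rescue is that the substitution may also spoil a binding function. There I would need to inactivate the enzyme by independent routes. My wells, however, measure hydrolysis itself, with no partner-dependent phenotype between enzyme and signal. Even an altered fold would still trace the lost activity to our protein.

The ordinary control is enough. I will subtract the buffer blank, compare initial rates at equal protein concentration, and attribute the hydrolysis to our phosphatase.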